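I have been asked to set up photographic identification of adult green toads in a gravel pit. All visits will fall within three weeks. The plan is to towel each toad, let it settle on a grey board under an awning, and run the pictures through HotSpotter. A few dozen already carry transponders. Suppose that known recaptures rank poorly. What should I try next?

People will blame growth for changing the blotches, but adults will hardly grow in three weeks.

I am more bothered that we are asking a flat picture to represent something knobbly and flexible. Software cannot tell whether a dark patch is colour or shade, and it cannot use an area that has been folded out of sight. Each wart could supply a spurious spot, while a crouching toad conceals much of its legs. I might then abandon a perfectly recognisable species.

In agile frogs, shadows survive drying and shading, but submersion largely removes them, and restraint makes the leg markings repeatable. For toads that is only a promising lead, so I will photograph the tagged animals both ways at each capture and compare first-rank failures against a database of realistic size.

For the new pictures, I will rinse each toad and have a helper dip it briefly in a plain tub, with just enough clean water to cover it. The helper will draw the hind legs gently back by the ankles while I shoot from directly above, without flash.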